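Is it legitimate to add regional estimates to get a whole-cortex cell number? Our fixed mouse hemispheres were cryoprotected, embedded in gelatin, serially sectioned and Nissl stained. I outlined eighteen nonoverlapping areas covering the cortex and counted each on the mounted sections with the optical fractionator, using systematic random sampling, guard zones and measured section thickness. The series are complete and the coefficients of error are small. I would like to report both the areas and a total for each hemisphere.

Adding regions becomes a problem when sections are physically cut into many little pieces, which are then transferred and homogenized for counting nuclei in suspension. Material can go missing unnoticed along the way, so those sums need to be calibrated against an unsectioned hemisphere.

Your areas were outlines on mounted sections, and you counted the cells in place by stereology. There were no fragments to trim or carry to a homogenizer, so go ahead and add the estimates with no recovery multiplier.

For each area, use the usual formula, N = cells counted × (1/ssf) × (1/asf) × (1/tsf), where the three terms are the section, area and thickness sampling fractions. Sum the eighteen values within each mouse, and then calculate the mean and spread across mice. Because the areas cover the cortex without overlapping, their sum estimates the whole. Your guard zones already address nuclei lost at the cut faces. In the methods, give the sampling parameters, the coefficients of error and the boundaries that you used to define cortex.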